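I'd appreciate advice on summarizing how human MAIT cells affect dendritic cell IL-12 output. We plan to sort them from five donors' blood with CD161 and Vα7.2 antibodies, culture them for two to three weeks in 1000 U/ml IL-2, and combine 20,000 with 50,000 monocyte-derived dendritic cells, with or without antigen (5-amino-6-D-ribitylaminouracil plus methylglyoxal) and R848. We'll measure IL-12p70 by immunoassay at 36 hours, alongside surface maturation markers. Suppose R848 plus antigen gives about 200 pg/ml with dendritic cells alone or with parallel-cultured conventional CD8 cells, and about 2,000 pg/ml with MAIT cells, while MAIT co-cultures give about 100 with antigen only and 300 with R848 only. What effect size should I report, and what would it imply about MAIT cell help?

The most useful comparison holds the stimuli constant and changes only the T cells. With R848 plus antigen, MAIT cells raise IL-12p70 from about 200 to 2,000 pg/ml, whereas conventional CD8 cells add nothing. The two stimuli also cooperate. Separately they give 100 and 300 pg/ml in MAIT co-cultures, so the combination yields roughly five times their sum.

Could two to three weeks in high-dose IL-2 have created this ability? If the cells had simply become nonspecifically stimulatory, you would expect help from the parallel-cultured CD8 cells, or strong help from MAIT cells without antigen. Instead, the CD8 cells do nothing, and MAIT cells barely exceed the 200 pg/ml reference until antigen is added. IL-2 could still strengthen the antigen-driven response, but blood MAIT cells are already effector-memory cells able to express CD40L and interferon-γ on activation, the usual signals for boosting dendritic cell IL-12. Culture may therefore affect the size of the response, but it is unlikely to have created the function. Describing the cells as IL-2-cultured covers this.

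For the summary, calculate the ratio with and without MAIT cells for each donor, analyze the log ratios, and give the geometric mean with its 95% confidence interval. Show all five paired results, treating donors as the replicates. The maturation markers can support the finding, but keep them as separate outcomes.

Report an approximately tenfold increase in IL-12p70, or about 1,800 pg/ml, over either dendritic cells alone or the CD8 control under R848 plus antigen. This implies that MAIT cells provide strong, antigen-dependent help that synergizes with TLR7/8 stimulation to drive dendritic cell IL-12 production.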